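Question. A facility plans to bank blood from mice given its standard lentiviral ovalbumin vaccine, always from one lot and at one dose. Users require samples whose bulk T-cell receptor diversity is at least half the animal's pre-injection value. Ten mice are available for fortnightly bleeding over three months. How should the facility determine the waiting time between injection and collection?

Model answer. The treatment bundles an antigen with a vehicle, and comparison with the untreated state adds their effects together. This produces error if the sum is then assigned to one ingredient. Empty vector can depress diversity roughly tenfold, much as vaccine does, probably through responses to the preparation that antigen-dominated ELISPOT results overlook.

The facility, however, needs precisely that sum. Every banked mouse receives the complete vaccine, and a sample below the threshold fails whichever ingredient put it there. Apportioning the drop could not change the waiting time.

A simple time course therefore suffices. Sequence each mouse before injection and fortnightly afterwards, downsample to equal depth, and divide each diversity value by that animal's baseline. Choose the earliest time from which all ratios stay at or above one half.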